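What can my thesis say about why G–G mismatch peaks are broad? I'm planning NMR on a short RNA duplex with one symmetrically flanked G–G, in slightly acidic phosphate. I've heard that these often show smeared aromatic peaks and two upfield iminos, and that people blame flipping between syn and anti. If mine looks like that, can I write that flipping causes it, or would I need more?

NMR lines broaden when nuclei move between environments at a rate comparable to the frequency difference between them. Width alone doesn't identify those environments, so state the observation firmly and the explanation as probable.

The pattern you describe does occur in short DNA and RNA duplexes at pH 5.4. If you see it, you could write: "The mismatch resonances are broadened, probably by exchange between syn–anti and anti–syn Hoogsteen pairs. In this model, exchange weakens the syn H1′–H8 NOE, and the two iminos arise from a bonded anti guanine and a solvent-exposed syn guanine."

Above all, don't call the bases anti because their broadened NOEs are weak, or call both iminos bonded because you can see them. That could put the wrong pair in your thesis.

To say more, take imino and aromatic spectra of your unmodified RNA at a range of temperatures comfortably below melting. Pick the one with the sharpest H8 and run a NOESY with a short mixing time. If H8 sharpens or splits, and its NOE to H1′ clearly beats those of the Watson–Crick guanines, you can write that exchange was hiding a syn base.

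If it stays smeared, you haven't decided anything either way. The first thing I'd try is swapping one of the two guanines for N1-methylguanosine to fix the orientation. Work in 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA, pH 5.4, and take the imino spectra at 10°C. Expect the methylated base to show a downfield, syn-type C8 shift. Its missing imino says nothing about pairing, since you replaced that proton.

The methyl could push the base into syn by itself, so show the imino spectra with and without it. Extensive changes mean the analogue may be a poor stand-in. If the remaining peaks hardly move, write that the data support trapping of an existing syn–anti state, and present Hoogsteen exchange as your working model.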